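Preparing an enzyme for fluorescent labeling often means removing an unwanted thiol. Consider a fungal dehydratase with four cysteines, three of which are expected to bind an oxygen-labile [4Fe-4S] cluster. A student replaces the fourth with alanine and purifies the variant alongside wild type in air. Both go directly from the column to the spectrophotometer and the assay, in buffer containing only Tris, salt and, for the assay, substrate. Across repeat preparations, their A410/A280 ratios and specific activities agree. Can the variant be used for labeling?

A normal spectrum can mislead when a protein has been reconstituted with excess iron and sulfide. In some enzymes, that treatment appears to fill a site that has lost one of its three ligands, restoring most of the absorbance and supporting much of the activity. Assigning ligands then calls for spectra taken before reconstitution, together with double and triple substitutions.

These samples, however, were measured as purified, and nothing in the buffer could supply a new cluster. Their spectra show what each protein acquired in the cell and retained in air, which is the stage at which a weakened site is most apparent. The ordinary interpretation therefore applies.

Divide the variant's A410/A280 by that of wild type, and compare rates at equal protein concentrations within the linear range of the assay. Both ratios are close to one here, so the fourth cysteine is not needed for cluster retention or catalysis under these conditions. The student can proceed with the variant and, as usual, check its activity again once the dye is attached.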